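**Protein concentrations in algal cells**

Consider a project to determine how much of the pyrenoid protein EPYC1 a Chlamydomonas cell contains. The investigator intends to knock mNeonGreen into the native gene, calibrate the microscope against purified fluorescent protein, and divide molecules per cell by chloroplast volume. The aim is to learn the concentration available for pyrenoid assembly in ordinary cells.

The calibration counts molecules in an edited strain, whose abundance may differ from its parent's. In Synechococcus elongatus under constant light, scarless C-terminal mNeonGreen-3xFLAG fusions of certain proteins reach only about half their native levels, whereas tagging reportedly lowers only a minority of yeast proteins significantly. Neither outcome can be assumed for Chlamydomonas.

Compare matched replicate cultures of knock-in and wild type by blotting dilution series with an anti-EPYC1 antibody, normalized to total protein. Keep the imaging concentration if the knock-in-to-wild-type ratio is about one, and otherwise divide by that ratio.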